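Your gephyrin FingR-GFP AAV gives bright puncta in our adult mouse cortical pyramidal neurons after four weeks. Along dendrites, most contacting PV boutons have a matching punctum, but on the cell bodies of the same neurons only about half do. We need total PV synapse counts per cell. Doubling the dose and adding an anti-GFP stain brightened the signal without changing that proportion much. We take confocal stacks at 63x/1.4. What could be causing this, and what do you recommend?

Most likely, some somatic PV synapses hold too little gephyrin for the FingR to reveal, so extra brightness won't recover them. Such synapses are less common on dendrites, which fits your pattern. Alternatively, nuclear and cytoplasmic GFP may be masking puncta, or some boutons may belong to neighboring cells.

We recommend returning to the original dose and staining lightly fixed sections for synaptotagmin-2 (or PV with VGAT) plus GABA-A receptor α1 or γ2, or neuroligin-2. Include a gephyrin antibody in one set and inspect unmatched boutons in single planes. Receptor without gephyrin indicates gephyrin-poor synapses, antibody-positive gephyrin without GFP indicates a reporter limitation, and neither suggests a passing bouton.

For totals, count boutons apposed to the receptor or neuroligin-2 on both soma and dendrites, regardless of FingR signal, ideally with a cell fill. These markers may miss synapses too, so check detection in each compartment, ideally against a small electron microscopy sample. If those stains fail, report FingR-matched and total contacts as lower and upper estimates.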